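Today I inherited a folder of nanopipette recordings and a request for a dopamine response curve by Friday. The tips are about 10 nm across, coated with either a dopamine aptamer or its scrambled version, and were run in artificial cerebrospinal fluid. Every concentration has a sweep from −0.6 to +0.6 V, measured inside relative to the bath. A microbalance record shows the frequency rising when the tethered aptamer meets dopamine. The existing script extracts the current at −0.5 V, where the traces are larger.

My first job is to change that script to extract +0.5 V. The frequency rise suggests that the layer shrinks. Packing its charge more tightly boosts the high-current branch and suppresses the low-current branch, while slower ion transport through the compact DNA should depress both. The script is looking exactly where these contributions oppose each other, so it could make working sensors look dead.

I will confirm the branches with r = log10(|I(+0.5 V)|/|I(−0.5 V)|), which should be near −0.5 for a coated tip. Then I will plot 100·(I − I_blank)/I_blank at +0.5 V, using each pipette's own blank. I anticipate a decline, perhaps by a tenth. The data must set the working range, because the plateau may arrive well below the solution dissociation constant.

If my interpretation holds, r will fall with added dopamine, the negative branch will barely trend, and the scrambled tips will stay flat. The slowing of ions is an assumption with limited support, so Friday's figure will show both polarities.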